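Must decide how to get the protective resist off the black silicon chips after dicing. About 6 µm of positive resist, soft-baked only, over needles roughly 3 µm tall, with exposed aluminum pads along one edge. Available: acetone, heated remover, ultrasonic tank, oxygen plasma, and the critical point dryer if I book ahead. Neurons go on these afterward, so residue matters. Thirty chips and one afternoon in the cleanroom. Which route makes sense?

I'd use heated remover followed by a short oxygen plasma. Soft-baked resist should dissolve readily, leaving the plasma to clear the last film between the needles. Skip the ultrasonics, which can snap them.

Check that the remover is an aluminum-compatible solvent type, based on NMP or DMSO, since alkaline strippers can attack both pads and silicon. Take two chips through first, then run the rest together in a PTFE rack.

1. Rinse off dicing grit with deionized water while the resist still protects the needles, then blow dry.
2. Soak the chips upright in remover at 60 to 70 °C for 15 to 20 minutes, moving the rack gently.
3. Transfer to fresh warm remover for 10 minutes. Keep the chips wet between baths so that resist can't redeposit.
4. Rinse in two or three isopropanol baths for two minutes each. Going straight into water can corrode aluminum with some removers.
5. Dry from fresh isopropanol under gentle nitrogen.
6. Run oxygen plasma for 3 to 5 minutes, starting around 100 W with little or no bias. The pads will tolerate this.

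Inspect the trial pair, ideally by tilted SEM, for webbing or clumped tips. Fluorescence compared with a never-coated piece is also a useful check, since most positive resists glow. If residue remains, repeat the clean bath and plasma. Allow about three hours altogether.

Needles 3 µm tall usually survive drying from isopropanol, so book the critical point dryer only if yours are very slender or have clumped before. If the remover is unsuitable, use two room-temperature acetone baths and go straight into isopropanol.

Before culture, sterilize and rinse well in sterile water. Apply your adhesion coating soon after plasma, or prewet with 70% ethanol and exchange into water without drying, so that trapped air doesn't keep it out of the texture.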